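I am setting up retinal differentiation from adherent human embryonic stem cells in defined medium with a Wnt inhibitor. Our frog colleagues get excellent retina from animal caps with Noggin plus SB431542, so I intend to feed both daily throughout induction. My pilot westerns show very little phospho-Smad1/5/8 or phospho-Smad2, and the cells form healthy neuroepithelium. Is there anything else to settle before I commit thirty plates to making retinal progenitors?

First find out whether your cells make retina better without SB431542. Your blots show that the inhibitors work, but cannot tell you which neural tissue will form. Blocking BMP and Activin/Nodal together promotes retina in frog caps, yet in cultures like yours it can repress eye-field genes and favor other forebrain markers.

1. Split one batch into vehicle, Noggin, SB431542 and both, holding density, medium and Wnt inhibitor constant. The decisive comparison is Noggin against both. Repeat it in independent differentiations.

2. If you are considering a short SB431542 pulse, give it a separate arm. Even exposure limited to the first four days can impair eye-field expression.

3. Include several lower Noggin doses, using concentrations suited to human cells for both reagents. Omitting SB431542 does not guarantee intact Smad2 signaling. In frog caps, Noggin can lower it, and truncated type II BMP receptor can do so while only partly blocking BMP.

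4. Lyse with phosphatase inhibitors and probe for both phospho-Smads, both total Smads and a loading control. Confirm that vehicle cells give measurable phospho-Smad2 and that the totals are unchanged.

5. For each pathway, calculate the activity left as the treated phospho-Smad/loading ratio over the vehicle ratio.

6. For a BMP-only arm, use the most effective Noggin dose that keeps phospho-Smad2 within the vehicle range. If none does, try another reagent or acknowledge that this arm also inhibits both pathways.

7. Measure RAX, SIX6, LHX2 and PAX6 alongside a telencephalic marker such as FOXG1. PAX6 alone does not establish retinal identity.

8. Grow each arm long enough to score retinal tissue, and scale up whichever yields most.

The human evidence is narrow and rests on transcripts, results vary among laboratories, and the reason for the difference from frogs is untested. Treat this pilot as the answer for your own line.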